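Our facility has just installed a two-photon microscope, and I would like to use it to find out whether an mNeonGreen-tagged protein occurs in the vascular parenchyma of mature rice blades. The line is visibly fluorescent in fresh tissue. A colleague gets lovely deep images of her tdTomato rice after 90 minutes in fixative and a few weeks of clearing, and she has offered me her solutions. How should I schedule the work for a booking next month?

Keep the plants growing and image living tissue on the day. Her success will not carry over, because each protein responds differently to fixation and ClearSee. Ninety minutes works for tdTomato, mKOκ and mTurquoise2, but mNeonGreen is not adequately preserved even by scraping or fixing overnight. Two-photon excitation cannot recover lost fluorescence, so dark veins would tell you nothing.

1. Cut about 4 cm of blade and keep it wet.
2. Draw a sharp razor over the adaxial surface two or three times.
3. Transfer it to phosphate-buffered saline and mount it with that surface facing the objective.
4. Confirm that the vascular parenchyma is undamaged, then image promptly alongside scraped wild type, since deep autofluorescence will remain.

If clearing proves essential, change the tag. The green alternative mClover3 can survive, provided you both scrape first and fix for three hours under repeatedly cycled vacuum.

This advice rests on sparse, qualitative evidence. You can check it by comparing shallow cells in live, fixed and cleared pieces of a spare leaf at unchanged settings.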